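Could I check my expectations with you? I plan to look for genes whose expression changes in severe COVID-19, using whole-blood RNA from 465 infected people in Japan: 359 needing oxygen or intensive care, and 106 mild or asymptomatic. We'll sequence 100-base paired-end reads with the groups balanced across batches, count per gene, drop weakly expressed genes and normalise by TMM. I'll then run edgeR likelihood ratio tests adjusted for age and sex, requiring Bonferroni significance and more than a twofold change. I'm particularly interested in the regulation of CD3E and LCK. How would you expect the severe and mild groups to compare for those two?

It helps to follow these transcripts from the patient to the count table. CD3E and LCK messages come mainly from T cells, with some contribution from NK cells. In severe COVID-19, T cells die or leave the circulation for tissues, so their RNA never enters your tube. Meanwhile, neutrophils, including immature forms, increase. Corticosteroids, which many patients on oxygen receive, push both changes further.

Lysis then pools the RNA and discards the record of which cell supplied it. Extraction and library preparation should treat these transcripts similarly in both groups, and both are abundant enough to survive filtering. Sequencing reports their share of the pool. TMM corrects overall library scaling, but it cannot restore the contribution of a depleted cell type, and neither can adjustment for age and sex.

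The question is whether that shift is large enough to matter. As a rough illustration, if T cells fall from 20% to 8% of leukocytes, these transcripts could fall about 2.5-fold with no change inside any T cell, although the exact figure depends on each cell type's RNA content. Shifts of that order are realistic in severe disease and are as large as your cutoff. Real regulation could be present too, but it would be merged into the same number.

I expect both genes to be lower in the severe group, by roughly twofold, and probably Bonferroni significant, although either could miss your fold-change threshold. That would mainly reflect a smaller T-cell share of the blood and would not establish downregulation. Check whether CD3D, CD2 and TRAC fall in parallel, and refit with measured T-cell fractions, or with differential counts or deconvolution as approximations. I expect much of the difference to disappear. To address regulation itself, compare matched T-cell subsets by sorting or single-cell sequencing.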